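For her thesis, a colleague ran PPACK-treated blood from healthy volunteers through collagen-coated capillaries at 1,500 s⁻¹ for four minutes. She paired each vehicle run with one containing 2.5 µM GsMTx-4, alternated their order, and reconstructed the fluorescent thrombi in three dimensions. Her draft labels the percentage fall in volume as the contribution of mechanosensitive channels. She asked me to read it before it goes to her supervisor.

The pairing is sound, but the label claims more than two arms can show. Her dose of GsMTx-4 also removes roughly 40% of the calcium response through P2X1. That ATP receptor stays active in whole blood and promotes thrombus growth, so some of the lost volume may have nothing to do with mechanosensing.

Above all, she needs to test the peptide with P2X1 already silenced. She should establish that 1 µM NF449 abolishes the Fura-2 response to 10 µM α,β-methylene ATP in washed platelets with external calcium and 0.32 U/mL apyrase. The 40% figure is approximate, so her peptide belongs in that assay too.

She should then run fresh blood from each volunteer with vehicle (C), GsMTx-4, 1 µM NF449 (N), and both inhibitors (NG), keeping solvent equal. Her headline figure becomes 100 × (1 − NG/N), accompanied by 100 × (N − NG)/C for the share of untreated volume. The label should read "P2X1-independent, GsMTx-4-sensitive component", with the denominator stated.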